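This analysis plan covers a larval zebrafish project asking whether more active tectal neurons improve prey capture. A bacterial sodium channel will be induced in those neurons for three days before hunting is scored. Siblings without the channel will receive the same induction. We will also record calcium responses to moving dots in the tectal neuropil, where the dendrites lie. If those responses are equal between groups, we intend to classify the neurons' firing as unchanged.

The channel will be present for days, yet the only physiological readout is dendritic calcium, which can rise without spikes. In fruit fly Kenyon cells, four days of adult NaChBac expression leaves axonal and dendritic odour responses looking normal while spiking is strongly suppressed. Equal neuropil responses will therefore leave excitability undetermined.

Our primary measure will be spike count against injected current, from in vivo somatic whole-cell recordings on the day hunting is scored. Both groups will receive identical steps suited to tectal neurons. We will count fast, narrow spikes, review them visually, and exclude slow plateaus.

Can we depend on this in fish? The recordings measure current-evoked spiking directly, whether or not the fly mismatch, which is not established in zebrafish, occurs here. The fallback is only worth trying: if patching fails, we will average cell-body ΔF/F over several stimuli and all cells, including non-responders. That shows the deficit in flies, but an unchanged or higher mean cannot establish intact firing.

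We will link hunting to increased firing only if the day-three counts support it.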